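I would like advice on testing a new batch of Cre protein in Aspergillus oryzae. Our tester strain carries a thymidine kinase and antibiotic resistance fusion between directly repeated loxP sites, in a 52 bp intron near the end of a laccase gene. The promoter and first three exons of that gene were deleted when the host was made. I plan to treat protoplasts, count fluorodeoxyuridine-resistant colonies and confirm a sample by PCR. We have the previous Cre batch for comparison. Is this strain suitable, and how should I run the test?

Use the tester strain you have, and measure excision by selection and PCR as planned.

A short intron is a risky site when excision must restore a gene's activity. The remaining loxP can impair function even with the splice signals intact, so scoring by phenotype can miss real excisants. In that case, a site about 7 bp upstream of the start codon is preferable. The evidence is narrow and labs disagree, so such designs need their own comparison with wild type. Your laccase gene already lacks its promoter and first exons, however, and your readout depends only on losing the cassette. Moving the insertion would gain you nothing.

1. Confirm that the tester is pure and gives only the cassette allele by PCR.
2. Find a fluorodeoxyuridine concentration that prevents its growth. A final concentration of about 60 µg/L is a starting point from another fungus, so titrate it in yours.
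3. Divide one protoplast preparation among the new Cre, the old Cre and buffer alone. Use equal protein amounts and include replicates.
4. Plate each sample on selective medium, and plate dilutions without the drug to count viable protoplasts. The buffer sample shows how much resistance arises without Cre.
5. Genotype randomly chosen resistant colonies with two primers flanking the insertion and one inside the cassette. A clean excisant gives the host's uninserted length plus the 34 bp loxP and any cloning remnants. Excised and cassette bands together suggest mixed nuclei, so record those colonies separately.
6. For each batch, divide resistant colonies by viable protoplasts plated, then multiply by the fraction confirmed as clean excisants.

Compare these frequencies across replicates. If the new batch performs like the old one and both clearly exceed the background, put it into routine use.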